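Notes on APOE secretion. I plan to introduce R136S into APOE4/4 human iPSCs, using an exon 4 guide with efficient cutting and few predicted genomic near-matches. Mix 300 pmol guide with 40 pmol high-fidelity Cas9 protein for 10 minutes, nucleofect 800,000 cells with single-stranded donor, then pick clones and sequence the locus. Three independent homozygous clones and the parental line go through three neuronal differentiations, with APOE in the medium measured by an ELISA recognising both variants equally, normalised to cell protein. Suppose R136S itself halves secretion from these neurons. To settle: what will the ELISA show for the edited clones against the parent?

The ELISA sees both variants equally, and normalising to cell protein allows for differences in culture density, so the signal should track secretion.

Could Cas9 cutting elsewhere distort the comparison? An unintended mutation would have to hit something that affects APOE output, and do so in all three independent clones to pass for an effect of R136S. The clones share a guide, so a recurrent hit is conceivable, but this guide has few near-matches, the enzyme is high-fidelity, and Cas9 delivered as protein is largely gone within a few days. The excess guide cannot make more than 40 pmol of active complex. A rare stray mutation that mattered would show as one clone disagreeing with the other two, so off-target editing is very unlikely to change the overall result.

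Absolute levels will vary between differentiations, so I will compare each clone with the parent from the same round. All three R136S clones should show about 50% of the parental APOE in the medium per mg of cell protein.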